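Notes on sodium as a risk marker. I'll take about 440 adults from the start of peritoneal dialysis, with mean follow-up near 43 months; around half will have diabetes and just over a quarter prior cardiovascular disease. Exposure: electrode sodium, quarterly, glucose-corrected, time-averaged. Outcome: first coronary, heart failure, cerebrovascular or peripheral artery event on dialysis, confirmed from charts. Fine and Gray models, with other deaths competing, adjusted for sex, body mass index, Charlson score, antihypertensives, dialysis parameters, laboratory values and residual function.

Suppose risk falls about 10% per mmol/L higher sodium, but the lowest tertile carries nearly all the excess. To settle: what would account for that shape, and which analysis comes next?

Let's first draw the sodium distribution. The lowest tertile holds the hyponatraemic tail, while the upper two sit mostly in the normal range. If risk is flat through normal values and climbs below them, a linear fit will still give us an average slope. With a gap of roughly 4 mmol/L between the bottom tertile and the rest, our slope implies about 1.5 times the hazard.

What else differs in that tertile? It may hold more prior cardiovascular disease, and hence more recurrences. If, illustratively, 40% had it against 22% elsewhere, and it multiplied risk by 2.5, we would get a ratio of about 1.2 before adjustment. Charlson score absorbs some of that, so it could inflate the association but is unlikely to create it.

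Would measurement errors cancel? A constant electrode offset would. With an indirect electrode, low plasma protein makes sodium read slightly high, which should tend to hide the association. Icodextrin genuinely lowers sodium by a few mmol/L, which glucose correction does not remove, and its users often have ultrafiltration problems. That is enough to move people between tertiles, so it belongs among our dialysis parameters.

Finally, our averages cover different periods. Patients with early events contribute fewer readings, taken closer to their illness. That could sharpen the low tail, especially for heart failure, and we must exclude any readings after the event.

The likeliest reading is a real, threshold-like association, with low sodium marking water excess, inflammation, poor nutrition and declining residual function. We should not quote 10% as applying across the range or as a benefit of raising sodium. Next we fit a restricted cubic spline with three or four knots and test nonlinearity. We then check the curve in a cause-specific model using lagged, time-updated sodium, and repeat it without patients with prior cardiovascular disease, expecting a similar shape with wider intervals.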